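A killer yeast assay is meant to reveal whether one yeast responds to another's secretions. You look for a cleared zone, stain dead cells and count colonies. All three can say no while the cells are responding by elongating, because all three register only inhibition or death.

Cell biologists, meanwhile, time protein export by freeing a tethered fluorescent cargo with biotin. After long starvation it can run late while other assays look normal, possibly because release itself slows. More cargoes on that tether cannot settle the matter. In both cases, apparently separate witnesses share one weakness.

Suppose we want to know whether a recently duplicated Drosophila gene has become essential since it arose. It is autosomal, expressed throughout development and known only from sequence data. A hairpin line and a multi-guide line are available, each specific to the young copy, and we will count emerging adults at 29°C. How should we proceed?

Knockdown and somatic cutting would both be judged by missing adults, just as the yeast tests all hang on growth and survival. Here, though, the error runs towards a false positive. Unrelated insults can kill a fly, which is probably why RNAi and somatic CRISPR can agree on sickness that nulls lack. We could announce the evolution of an essential function that doesn't exist.

So make two independent germline deletions, sequence them, and score trans-heterozygotes at 29°C against Mendelian expectations. Invert the vials before eclosion, since immobile adults lost in the food mimic developmental death. Claim essentiality only if the nulls fail too. Should they thrive, genetics adds a complication, for they might be compensating. Run each reagent in nulls beside wild type: compensation predicts protection, and continued lethality exposes that reagent's effect as an artifact.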